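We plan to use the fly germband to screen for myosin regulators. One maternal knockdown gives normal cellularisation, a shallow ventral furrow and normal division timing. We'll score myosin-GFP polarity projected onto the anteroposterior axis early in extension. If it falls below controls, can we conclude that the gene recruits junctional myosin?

Not from that alone, because your groups differ in a second thing that the score can register. Such differences masquerade as the property you wanted. In learning tasks, clinging to a formerly rewarded option gets counted as exploration, since both produce low-value choices.

A full furrow can pull myosin-rich junctions into dorsoventral alignment. Your controls could therefore score higher with identical recruitment, giving a false hit. Findings elsewhere are mixed, so test it.

Fit the second harmonic of junction intensity against angle in each cell, and take its unprojected amplitude before averaging. Compare amplitude and its rate of rise across embryos, and analyse orientation separately. Lower amplitude would support a recruitment defect, whereas a deficit appearing only after projection points to alignment.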